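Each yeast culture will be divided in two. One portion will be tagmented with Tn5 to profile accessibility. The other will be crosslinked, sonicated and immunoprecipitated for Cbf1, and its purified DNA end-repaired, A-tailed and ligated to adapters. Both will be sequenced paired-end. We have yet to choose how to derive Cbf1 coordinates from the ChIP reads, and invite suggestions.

A transposase in a site-mapping proposal gives me pause, because ends made after capture may not flank the captured protein. On-bead tagmentation favours longer inserts and mixes the strands, probably by retaining pieces without the crosslink, and so locates sites less well than ligation.

For that, however, Tn5 must act on the ChIP material, and here it meets only the other portion. The Cbf1 reads will begin at sonication breaks on either side of the crosslink.

The standard strand-based calculation is therefore appropriate. Measure the distance d between forward and reverse lobes at strong, isolated motifs. Move forward ends right and reverse ends left by d/2, smooth, and report the summit.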